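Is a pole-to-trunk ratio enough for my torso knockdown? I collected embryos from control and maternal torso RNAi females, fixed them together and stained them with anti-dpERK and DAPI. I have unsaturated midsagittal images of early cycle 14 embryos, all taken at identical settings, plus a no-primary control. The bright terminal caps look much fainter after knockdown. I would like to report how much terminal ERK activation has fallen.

Yes, that ratio suits your experiment. Polar brightness becomes unreliable when the readout is a strongly expressed lipid sensor such as GFP:Grp1[PH], which can stay concentrated at the ends without Torso, possibly because it binds other lipids. That situation calls for measuring single buds through mitosis. Your signal comes from an antibody against phosphorylated endogenous ERK, so there is no excess lipid sensor to relocate, and fainter caps can be read as reduced activation.

Draw equally sized cortical regions at the anterior pole, posterior pole and mid-trunk, placing them by embryo geometry rather than by brightness. Subtract the background estimated from your no-primary control, then divide each polar mean by the trunk mean. Check that trunk values are similar between groups and comfortably above background. If they approach zero, report pole minus trunk instead.

Use DAPI to confirm matching stages, keep anterior and posterior results separate, and treat each embryo as one observation. Show the individual values and compare groups with a Mann–Whitney test. The images you already have are sufficient.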